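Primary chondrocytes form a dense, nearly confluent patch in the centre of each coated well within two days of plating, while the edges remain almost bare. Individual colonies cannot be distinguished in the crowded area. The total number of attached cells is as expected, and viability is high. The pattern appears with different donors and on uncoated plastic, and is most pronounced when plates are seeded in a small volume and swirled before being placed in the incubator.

Swirling is almost certainly the cause. It sweeps suspended cells into the centre before they attach, and a small volume makes this worse by leaving a shallow, curved layer of medium.

Mix the cells in their full final volume before dispensing, using 2 to 2.5 ml per well for six-well plates or 1 ml for twelve-well plates. Slide the plate front to back and side to side, then leave it on a level bench for 15 to 20 minutes before moving it gently to the incubator. For timed fibronectin panning, skip that rest.

Check the spread under the microscope after settling. If cells gather only later, look for incubator vibration. For separate colonies, seed about 50 to 100 cells per cm². Crowded wells can be trypsinised and replated for expansion, but not used for colony counts.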